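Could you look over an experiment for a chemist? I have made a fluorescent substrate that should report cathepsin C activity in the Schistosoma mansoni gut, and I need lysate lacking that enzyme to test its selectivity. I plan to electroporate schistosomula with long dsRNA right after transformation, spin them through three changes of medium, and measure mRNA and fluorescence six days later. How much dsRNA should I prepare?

Prepare 30 µg per 1 ml culture, skip the electroporator, and leave the dsRNA in for the entire six days. Use around 400 larvae in Basch Medium 169 with 5% serum, as they survive poorly in RPMI. More dsRNA is unlikely to help, and you should not exceed 90 µg/ml.

Your three spins would take away the material that does most of the work. Young schistosomula seem to swallow it from the medium, and soaking generally cuts a gut transcript by over 75%. After a pulse and wash, expect 85% or more to remain. Your lysate would still fluoresce, and you might wrongly blame the substrate.

Not every lab finds the same, so try both treatments on a split batch first, each alongside irrelevant dsRNA. Verify depletion with qPCR primers outside the dsRNA fragment, because surviving template DNA can hide it. Then confirm independently, for example by immunoblot, that the enzyme has fallen. Only then does persistent fluorescence suggest that something else cleaves your substrate.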